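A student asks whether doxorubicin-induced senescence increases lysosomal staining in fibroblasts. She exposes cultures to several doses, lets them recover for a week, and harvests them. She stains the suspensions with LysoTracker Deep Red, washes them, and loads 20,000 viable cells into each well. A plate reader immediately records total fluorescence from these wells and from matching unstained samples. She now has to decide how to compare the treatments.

Subtract the unstained values and compare each total directly with vehicle as a measure of staining per cell.

**1. When would that reading mislead?** It misleads in intact, drug-treated spheroids, where arrest and death reduce living tissue, making total Deep Red fall with ATP despite slight cellular brightening.

**2. Why is it sound here?** Every well contains the same number of viable cells, so differences in growth cannot drive the totals.

**3. What would a higher signal mean?** It would indicate more acidic compartment per cell, which supports senescence without proving it.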